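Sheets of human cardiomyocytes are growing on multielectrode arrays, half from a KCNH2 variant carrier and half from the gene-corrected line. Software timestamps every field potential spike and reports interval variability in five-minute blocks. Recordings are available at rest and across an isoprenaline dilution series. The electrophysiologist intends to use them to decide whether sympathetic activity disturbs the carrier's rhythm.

In the body, a sympathetically triggered beat ends a chain: neurons fire, terminals release transmitters, and muscle depolarizes. Electrodes under cardiomyocytes report the last link, and isoprenaline enters just before it. Yet a KCNH2 variant can also make the first link hyperexcitable. No dilution series probes that defect, so agonist-treated cultures may grow more regular although nerve activation would unsettle them, even through propranolol.

Each design choice follows from restoring the chain.

The neurons need the variant, so fuse carrier-derived sympathetic organoids to both carrier and corrected sheets, with fully corrected cocultures as the reference. Organoids also contain cholinergic neurons, so add 100 nM atropine after recording baseline. The neurons must fire, so apply 30 µM nicotine during acquisition.

Finally, if a fraction f of intervals is disturbed and mean intervals are similar, pooled variance is approximately f × disturbed variance + (1 − f) × quiet variance. Five-minute blocks thus dilute brief episodes. Compare the first 30 seconds with baseline, inspecting for premature spikes.

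This extrapolates from sparse evidence in rings. Establish coupling by checking for propranolol-reversible acceleration in corrected cocultures.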